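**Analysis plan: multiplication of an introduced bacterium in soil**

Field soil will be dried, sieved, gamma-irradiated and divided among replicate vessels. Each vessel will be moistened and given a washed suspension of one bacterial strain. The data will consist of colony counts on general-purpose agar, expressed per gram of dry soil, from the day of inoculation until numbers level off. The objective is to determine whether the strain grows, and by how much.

Because organisms can survive high doses and regrow in moistened soil, totals will not automatically be attributed to the strain. Matched uninoculated vessels will be plated at every sampling, including the last, with plates held at least a week and detection limits reported. Strain-specific PCR on each colony type will establish the inoculant fraction, f. Net doublings will be log2(fN/N0), where N is the total and N0 is day-zero inoculant recovery. Blank controls and confirmed identity will justify using totals directly. Totals lacking both checks will be reported only as upper bounds.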